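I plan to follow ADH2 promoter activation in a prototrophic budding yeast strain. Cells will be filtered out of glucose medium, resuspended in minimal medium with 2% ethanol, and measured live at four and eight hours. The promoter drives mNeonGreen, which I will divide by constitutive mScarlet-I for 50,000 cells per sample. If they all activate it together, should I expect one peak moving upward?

That prediction assumes that a major physiological upheaval leaves the relative brightness of two reporters alone. When a treatment interferes with light production in one channel, the ratio moves regardless of the process under study. People who control signalling with blue light meet this problem: the pulse can temporarily suppress their luminescent sensor's cyan output, so its colour ratio announces a response that never occurred.

Your disturbance is the carbon switch, which leaves some cells strongly acidic and others nearer normal. The usual pKa tables suggest that your proteins would fade together, but in yeast mNeonGreen dims while mScarlet-I stays bright, probably because the green protein is more readily quenched there. You may therefore see two peaks even with uniform activation, and wrongly call the lower one uninduced.

Make mScarlet-I the ADH2 reporter, and check the new construct under a known inducing condition. For each unbudded singlet, divide red fluorescence height by forward-scatter height. Simply exchanging the colours in your ratio would make acidic cells read too high. Take constitutive green and red strains through the same filtration and sampling times. Green will probably become dim and uneven, whereas red should track size and give one peak after division. Once that holds, use red over scatter to judge whether activation is uniform.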